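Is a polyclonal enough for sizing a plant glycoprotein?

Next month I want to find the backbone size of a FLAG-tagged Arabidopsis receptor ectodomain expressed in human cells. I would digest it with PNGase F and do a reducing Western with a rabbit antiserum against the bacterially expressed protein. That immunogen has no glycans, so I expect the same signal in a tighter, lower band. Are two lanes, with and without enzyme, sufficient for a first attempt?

Add a mock digest and a FLAG blot the first time. With only two lanes and one probe, you couldn't tell whether a missing band meant lost protein or lost detection.

Binding without glycans doesn't guarantee a signal after PNGase F. The known example is the monoclonal AP33, which picks up untreated or EndoH-treated soluble hepatitis C E2 (H77) on reducing blots but misses the PNGase F digest, although that protein still stains in the gel. This hasn't been shown to extend to antisera or to your receptor, but being polyclonal is no proof of safety.

Load untreated, mock and digested samples twice, transfer from the unstained gel, and give one set your serum and the other anti-FLAG. If the digested band disappears only with the serum, you have a recognition problem, and FLAG is the first alternative to use. With purified protein you can also follow the shift by Coomassie, adding an enzyme-only lane to identify PNGase F near 35 kDa.

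Once your serum has detected the fully shifted band, go ahead and use it alone.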